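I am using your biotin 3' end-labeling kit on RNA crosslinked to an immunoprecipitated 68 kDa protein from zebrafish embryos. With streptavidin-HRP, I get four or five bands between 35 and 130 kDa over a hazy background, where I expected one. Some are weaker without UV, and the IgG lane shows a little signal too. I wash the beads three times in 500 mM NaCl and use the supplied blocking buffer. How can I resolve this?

The likeliest explanation is a mixture of co-purifying RNA-binding proteins and endogenous biotinylated proteins, which run near 75 and 130 kDa.

1. Run a sample without the labeling ligase. Bands that persist are independent of labeling, while UV-dependent bands that shift with RNase dose are protein-RNA complexes.
2. Deyolk the embryos, preclear the lysate and wash with 1 M NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, if your antibody tolerates it. Rinse into ligation buffer before labeling.
3. To reduce haze, wash the beads after labeling, dilute the streptavidin-HRP further and lengthen the membrane washes. Avoid milk, which contains biotin.

With high RNase, your complex will usually run just above 68 kDa. Other UV-dependent bands absent from the IgG lane could be fragments or minor forms of your protein, so compare each with a long western exposure. If matching bands, especially smaller ones, grow with lysate incubation or weaken with protease inhibitors, suspect cleavage after lysis. If unexplained bands remain, try a second IP after denaturing elution, or a fluorescent label to bypass endogenous biotin.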